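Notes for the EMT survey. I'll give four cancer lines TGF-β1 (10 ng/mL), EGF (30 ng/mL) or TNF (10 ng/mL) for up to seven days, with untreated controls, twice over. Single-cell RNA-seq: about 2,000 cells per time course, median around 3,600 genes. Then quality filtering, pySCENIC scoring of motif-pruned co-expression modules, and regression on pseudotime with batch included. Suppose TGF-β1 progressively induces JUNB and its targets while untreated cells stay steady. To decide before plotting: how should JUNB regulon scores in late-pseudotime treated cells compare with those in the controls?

The expectation depends on how the score is built. pySCENIC finds genes that covary with JUNB, retains those with supporting motifs, and then measures how strongly that set is enriched near the top of each cell's expression ranking. Progressive induction of JUNB and its targets supplies both the covariation needed to recover the regulon and the upward movement in rank needed to raise its score.

One concern is that co-expression and motifs can produce spurious regulons. Many genes rise together during EMT, and AP-1 family members share similar motifs, so some assigned targets may be bystanders or belong to another family member. However, the induction here is real by assumption. To erase the difference, unresponsive or falling genes would have to swamp the true targets, which is unlikely in a set selected for positive correlation with JUNB. About 2,000 cells per time course should be ample for a sustained trend. The ambiguity limits attribution to JUNB specifically, but does not threaten the direction.

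A second concern is sparse detection, since undetected genes carry no useful rank. The score typically uses about the top 5% of the ranking, roughly 1,000 to 1,500 genes, comfortably within the median of 3,600 detected. Pooling many targets also buffers individual dropouts. Depth would have to differ severely and systematically with treatment to hide the response, and nothing suggests that it does.

Late-pseudotime TGF-β1-treated cells should therefore have higher JUNB regulon scores than untreated controls, with a positive trend along pseudotime after accounting for batch. Early treated cells should lie near the steady control baseline, and some overlap between individual cells is expected. The size of the rise may differ between lines and should not be read as a fold change in JUNB protein activity.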